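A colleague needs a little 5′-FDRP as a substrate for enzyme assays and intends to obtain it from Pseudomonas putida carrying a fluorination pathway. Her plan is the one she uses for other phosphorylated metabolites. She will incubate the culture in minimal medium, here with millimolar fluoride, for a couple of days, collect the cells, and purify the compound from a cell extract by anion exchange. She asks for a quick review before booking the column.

The plan would send most of her substrate to waste at the harvest step. Fluoride-fed P. putida accumulates 5′-FDRP in the spent medium, and the cell extract yields next to nothing.

Her routine assumes that a phosphate group keeps a molecule inside, which requires a sound membrane. Prolonged fluoride exposure harms this organism's membranes, and the culture may look healthy all the same. Some product is likely to escape from injured or dead cells, though living cells might also transport it out.

She should take small samples before the fluoride goes in and at intervals afterward, spin them, and run both the liquid and the extracted cells by LC–MS to choose a harvest time. She should also reconsider the scale. A good producer releases roughly 0.1 µg per mg of dry cells, so a liter containing a gram of biomass offers only about 100 µg before purification losses. Medium salts will compete for the column as well.

I recommend redesigning the purification around clarified supernatant, with the culture volume set by its measured concentration.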